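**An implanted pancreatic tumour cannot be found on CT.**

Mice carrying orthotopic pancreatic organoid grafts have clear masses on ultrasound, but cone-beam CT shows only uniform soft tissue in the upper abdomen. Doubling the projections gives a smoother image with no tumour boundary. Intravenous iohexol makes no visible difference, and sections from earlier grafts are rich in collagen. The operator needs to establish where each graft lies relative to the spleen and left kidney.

**Cause.** The graft and its neighbours attenuate X-rays almost equally, and extra projections only reduce noise. Intravenous iohexol disappears within minutes, so its failure says little about slower uptake.

**Remedy.** Test Fenestra LC with a one-day delay. It is easily dismissed as a liver agent that could never enter fibrotic tissue. However, spontaneous KPC tumours, which are also dense and poorly perfused, become patchily bright by 24 hours, with some areas resembling liver. That knowledge rests on limited observations in one model, and the mechanism is unknown, so grafts need their own validation.

1. Choose a few animals with confirmed masses, and administer the supplier's dose intravenously.
2. Wait about 24 hours. Do not abandon the attempt because an image at one hour shows only vessels.
3. Image at around 60 kV and 0.8 mA with 1440 projections, which delivers roughly 6 cGy.
4. Check that liver and spleen are bright relative to kidney. If they are not, investigate the injection first.
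5. Search for a mass of mixed brightness, using shape and position to avoid confusing it with spleen or liver. Keep its faint areas inside the outline.
6. Compare the location with ultrasound. At the endpoint, scan the removed graft alongside liver, spleen and kidney to establish that the signal lies within it.
7. If you need serial images, look for residual enhancement before redosing. In KPC tumours it can last six days or more and becomes strongest at the edge.

**If the graft stays dim.** Inject 250 µl of iohexol intraperitoneally and scan about eight minutes later, identifying the outlined mass from prior ultrasound. Repeat the injection at each session, because it fades in 30 to 60 minutes. Oral iohexol adds nothing further.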